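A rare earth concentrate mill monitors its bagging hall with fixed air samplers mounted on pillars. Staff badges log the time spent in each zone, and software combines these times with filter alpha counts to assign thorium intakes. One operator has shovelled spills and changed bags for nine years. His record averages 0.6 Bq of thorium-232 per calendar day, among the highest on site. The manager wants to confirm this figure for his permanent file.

**Question 1. Would rechecking the badge times and arithmetic confirm his intake?**

No. A pillar sampler, like a job-group average, describes air that he may not breathe. Shovelling puts him close to the source, sampler inlets can miss half or more of coarse dust, and exertion increases the volume inhaled. His intake could be several times the record. Someone this exposed needs a check based on thorium in his body.

**Question 2. How should the air estimate be improved?**

Measure the activity median aerodynamic diameter, and sample him repeatedly with a personal head validated for that size. Weigh each filter and calculate the percentage alpha loss as 30.3L − 4.90L² + 0.283L³, with L in mg/cm². Divide each result by the fraction remaining. Multiply the arithmetic mean concentration by his hours and by 1.7 m³/h for heavy work or 1.2 for light work. Divide by six for thorium-232, assuming chain equilibrium. Whether such corrections remove the whole shortfall is untested, so the independent check is still needed.

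**Question 3. How is that check made and interpreted?**

First confirm detectability. Several years at 0.6 Bq/day gives roughly 12 Bq in the lungs and 0.12 mBq/day in urine. Exhaled thoron and lung counting need about 10–30 Bq, so both are marginal. Urine ICP-MS detects 0.002–0.01 mBq/day and should work if dietary background is low enough.

Collect several 24-hour samples, since one is uncertain by a factor of about 1.6, and subtract the level in unexposed controls. Use the current ICRP model to predict excretion after nine years at 1 Bq/day, assuming Type S absorption, nose breathing and the measured size. Divide his net result by this prediction, and compare it with the nine-year air average.

Vary particle size and mouth breathing, which can shift inferred intake two- to threefold. Slower dissolution raises the urine estimate but barely affects a lung estimate, so obtain both if possible. If disagreement persists, investigate sampling, zoning and respirator use, then reassess his intake.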